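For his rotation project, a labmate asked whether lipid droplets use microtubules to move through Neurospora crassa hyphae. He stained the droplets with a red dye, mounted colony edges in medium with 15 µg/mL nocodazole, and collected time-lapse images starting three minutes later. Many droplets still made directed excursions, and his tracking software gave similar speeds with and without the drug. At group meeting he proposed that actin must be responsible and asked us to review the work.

The usual approach is to borrow the budding yeast dose and assume that the microtubules are gone, but in a freshly mounted filamentous fungus they may still be there. His dose is about 50 µM. Bundles in Podospora anserina tolerate 175 µM, and rapid clearance requires around 350 µM. Until he sees the microtubules vanish, moving droplets say little about which tracks they use.

First, he needs a stock that allows high doses, namely 33 mM (10 mg/mL) in DMSO, gently warmed if it is slow to dissolve. The solvent percentage is the final drug concentration divided by the stock concentration, times 100. At 350 µM, that comes to about 1.1%, compared with 3.5% from a 10 mM stock.

Second, he should prepare the strongest medium with 10.5 µL of stock in each final milliliter, just before use, and make sure no crystals have formed. All other samples need the same DMSO content.

Third, and most important, he should mount colony edges from a GFP-tubulin strain at concentrations that approximately double from 30 up to 350 µM. The right one is the lowest that clears bundles by three minutes in the hyphal region he tracks. Evidence for such high doses is sparse, and results differ from lab to lab, so he must find Neurospora's requirement himself. A dose that inhibits overnight growth is no substitute, as long exposures may need far less.

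Fourth, he should refilm with droplets and tubulin visible together, scoring the fraction moving and their speeds over complete recordings so that pauses do not mislead him. Droplets carried along by bulk cytoplasmic flow should be counted separately.

Finally, any arrest needs a specificity check. He should look for recovery after washout, ask whether untreated droplets follow bundles, and test his actin proposal directly with latrunculin B, confirming that the filaments disappear.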